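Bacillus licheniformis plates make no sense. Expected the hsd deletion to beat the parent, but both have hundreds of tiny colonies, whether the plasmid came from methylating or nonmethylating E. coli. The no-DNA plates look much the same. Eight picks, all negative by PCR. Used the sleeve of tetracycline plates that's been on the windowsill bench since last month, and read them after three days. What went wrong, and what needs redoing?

Your selection failed, most likely because the tetracycline degraded on the windowsill. It is sensitive to light and warmth, and three days of incubation gave untransformed cells time to grow through. With growth on the no-DNA plates, this run says nothing about the hsd deletion or methylation.

Make fresh tetracycline stock and keep it dark at −20 °C. Add it to agar cooled to about 50 °C, store the plates wrapped at 4 °C, and use them within two weeks. First plate both untransformed strains, at your usual transformation density, on 0, 5, 10 and 20 µg/ml, with an old plate alongside and a resistant strain if you have one. Use the lowest concentration that stays clean for 48 hours. Growth on the old plate but not its fresh equivalent confirms the cause. If fresh plates also show background, plate fewer cells, then change marker if it persists.

Then redo the full comparison, with both strains, equal amounts of both plasmid preparations and no-DNA controls, ideally in triplicate. Include viable counts, read at 24 and 48 hours, and restreak colonies on fresh selection before PCR. Nothing here suggests that the strains or plasmid preparations need remaking.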